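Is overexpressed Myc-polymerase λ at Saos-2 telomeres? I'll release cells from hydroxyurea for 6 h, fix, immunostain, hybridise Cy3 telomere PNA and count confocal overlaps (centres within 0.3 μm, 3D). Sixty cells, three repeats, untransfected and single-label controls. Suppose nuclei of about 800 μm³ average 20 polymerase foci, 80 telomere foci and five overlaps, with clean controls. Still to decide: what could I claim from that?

With that many foci, it's worth working out how many overlaps chance would give you. A sphere of radius 0.3 μm has a volume of about 0.11 μm³, so 80 telomere foci provide about 9 μm³ of target, or 1.1% of the nucleus. Twenty randomly placed polymerase foci would then produce about 0.23 overlaps per cell. Your five is roughly 22 times that.

Neither kind of focus can use the whole nucleus, since nucleoli and other regions exclude them. But even halving the available volume only raises the expectation to about 0.45. To get five by chance, both would have to be confined to under 5% of the nucleus, which would be obvious in your images. Poorer axial resolution blurs the distance cutoff somewhat, but it won't plausibly close that gap either. Randomising positions within each nuclear mask would give you a suitable baseline for the figure.

The other consideration is what a telomere focus represents in Saos-2. These cells use alternative lengthening of telomeres, so some PNA signals will be clustered telomeres or extrachromosomal repeats in PML bodies. That could account for a fair share of your overlaps, and 0.3 μm is too coarse to show direct DNA binding. It affects the wording, while leaving the association with telomeric material intact.

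You can claim that, six hours after hydroxyurea release, a subset of overexpressed Myc-polymerase λ foci colocalises with telomeric DNA in Saos-2 cells, far above chance. About 25% of polymerase foci and 6% of telomere foci are involved, against about 1% of polymerase foci expected at random. Saying that hydroxyurea recruits the polymerase would need an untreated comparison, and extending the finding to the endogenous protein would need its own staining.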